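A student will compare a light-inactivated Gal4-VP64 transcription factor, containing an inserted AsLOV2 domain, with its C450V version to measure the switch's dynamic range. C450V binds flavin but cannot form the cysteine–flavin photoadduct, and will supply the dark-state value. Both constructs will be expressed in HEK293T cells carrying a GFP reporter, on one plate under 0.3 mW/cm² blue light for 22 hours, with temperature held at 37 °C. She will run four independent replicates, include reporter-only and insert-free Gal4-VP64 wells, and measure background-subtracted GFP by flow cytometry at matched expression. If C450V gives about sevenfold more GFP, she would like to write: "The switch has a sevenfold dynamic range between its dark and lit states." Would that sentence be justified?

The sentence needs the GFP difference to reflect transcription factor activity, and it needs illuminated C450V to equal the unmodified switch in darkness.

The measurement looks well covered. One plate at controlled temperature removes heating as a difference between constructs, matched expression handles abundance, and reporter-only wells supply the background. GFP bleaching and general light stress should affect both constructs similarly. Incomplete switching would simply make the result specific to this light dose.

The weak point is that nothing here measures a dark state. I know C450V cannot form the adduct, but does that make it blind to light? It still binds flavin, which still absorbs blue photons. Without the cysteine, excited flavin can be reduced to the neutral semiquinone. This protonates N5, as adduct formation does, and can drive the same kind of conformational change, though results differ between labs on whether C450V still responds to light.

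Perhaps the light is too weak for that to matter. At about 450 nm, 0.3 mW/cm² is roughly 7 × 10¹⁴ photons per cm² per second. With a flavin cross-section near 5 × 10⁻¹⁷ cm², I get one excitation every 30 seconds, or a few thousand over 22 hours. Even inefficient photoreduction could matter in a reducing cell, depending on how quickly the flavin reoxidises, so I cannot dismiss it.

If C450V is partly switched off by light, sevenfold would understate the true range. The substitution could also shift dark activity in either direction, so I cannot even call sevenfold a lower bound. Insert-free Gal4-VP64 has no LOV domain and would reveal neither effect, while replicates would only reproduce the bias.

As planned, she could report only that C450V gives sevenfold more GFP than the switch under blue light. To claim a dynamic range, she should add light-shielded wells of the unmodified switch, with insert-free wells shielded alongside to reveal any general effect of illumination on GFP. She should then report the switch's own dark-to-lit ratio at this light dose.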